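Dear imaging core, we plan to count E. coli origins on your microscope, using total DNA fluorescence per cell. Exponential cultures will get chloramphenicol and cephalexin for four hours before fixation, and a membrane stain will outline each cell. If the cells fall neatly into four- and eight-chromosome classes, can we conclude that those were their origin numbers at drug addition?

Touching cells scored as one are the usual concern, but your membrane stain lets you separate them. I would look instead at the hours between treatment and fixation, since an incompletely arrested sample goes on changing. White cells called neutrophils, for instance, start dying even in refrigerated cattle blood, so an evening assay misrepresents the morning's sample.

Your drug, like that refrigerator, may not stop everything. A four-origin cell that initiates after treatment ends with eight complete chromosomes, and you would overcount.

Chloramphenicol can allow this for longer than rifampicin does, probably because transcription continues. In flow cytometry the excess can be about a quarter, though not every lab sees it, and neat classes cannot exclude it. Please use rifampicin (300 µg/ml) with cephalexin (36 µg/ml) for about four hours. To check your system, send us one culture split between the two treatments, and regard the chloramphenicol figure as an upper bound.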